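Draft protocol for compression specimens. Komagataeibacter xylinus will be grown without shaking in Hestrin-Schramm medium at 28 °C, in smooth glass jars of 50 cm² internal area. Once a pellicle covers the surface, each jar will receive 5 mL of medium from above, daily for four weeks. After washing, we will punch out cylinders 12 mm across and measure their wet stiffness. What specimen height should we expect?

Comments. The height depends on four weeks of growth joining up, yet nothing holds the growing piece in position during additions. A mat that builds at a liquid's surface stays continuous only while it remains there. Once covered, it is left behind and a successor forms on top.

Here the pellicle gets heavier until even this 1 mm feed submerges it. Expect around a dozen thin, unbonded sheets. The cylinders will slide apart, and any you manage to test will report the behaviour of a loose stack, which could be mistaken for that of the material.

For cohesive specimens somewhat under 28 mm tall, anchor the first pellicle as follows.

1. Obtain woven stainless steel mesh with an aperture near 1 mm, so that cellulose can grow into it. At about 0.2 mm it won't attach, and at 2 mm more is lost on peeling.
2. Fix the mesh level in each jar, and add inoculated medium until the meniscus meets it.
3. Let the pellicle form within the mesh, then feed 5 mL daily with the mesh in place.
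4. Peel, wash and cut vertically before punching. Accept bonded laminations, but reject any piece whose layers slide.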